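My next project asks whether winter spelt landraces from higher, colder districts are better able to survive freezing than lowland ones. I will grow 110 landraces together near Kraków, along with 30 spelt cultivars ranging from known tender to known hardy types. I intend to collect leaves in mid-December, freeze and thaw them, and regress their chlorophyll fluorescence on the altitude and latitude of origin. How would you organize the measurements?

Plan your main collection for mid to late February. Winter wheat leaves then predict survival moderately to strongly, whereas December and January leaves mostly do so weakly, even after substantial frost. Natural freezing may gradually acclimate the photosynthetic membranes, or the test freeze may hurt early leaves too little to separate lines. December readings could therefore hide a real geographic trend.

Check the timing for spelt by correlating your cultivars' December and February readings with known survival. If February ranks them adequately, regress February landrace values on origin; otherwise, use whole-plant freezing and regrowth scores.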